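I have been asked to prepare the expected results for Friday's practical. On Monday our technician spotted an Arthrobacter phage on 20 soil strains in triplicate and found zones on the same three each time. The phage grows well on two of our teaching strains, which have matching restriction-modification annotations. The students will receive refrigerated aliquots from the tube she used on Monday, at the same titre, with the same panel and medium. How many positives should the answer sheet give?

With two possible growth strains, my first question is whether Monday's result has to carry over to a differently produced stock. A phage's last host can move its spot range severalfold, possibly through DNA methylation, even when the genome is unchanged and the hosts' restriction genes match. Had the class stock been grown on the other strain, three positives would be a poor forecast.

But the aliquots come from Monday's tube. There is no new round of growth, so the students will be spotting the very preparation that was measured. The existence of a second permissive strain has no bearing on it, and the technician's replicates are the right basis for my prediction.

I will put three of 20 on the sheet and name the strains. As usual, I will check the titre on Thursday, provide fresh cultures and include a buffer spot. I will allow for an occasional missed zone on an uneven lawn, and word the answer as inhibition, since the class is not counting plaques. No additional stocks are needed.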